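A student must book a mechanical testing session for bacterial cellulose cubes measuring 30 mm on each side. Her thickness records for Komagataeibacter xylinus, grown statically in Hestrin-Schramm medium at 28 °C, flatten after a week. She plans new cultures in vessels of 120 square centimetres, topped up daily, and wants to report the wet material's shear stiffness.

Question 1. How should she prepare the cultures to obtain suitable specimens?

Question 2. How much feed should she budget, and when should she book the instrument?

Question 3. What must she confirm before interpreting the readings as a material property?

Answer 1. She should anchor each first pellicle in mesh fixed at the initial liquid surface. Left afloat, a pellicle gains weight until even a 1 mm top-up submerges it, and another develops above. Cubes cut from the resulting stack would slip between sheets, so her shear readings would reflect sliding instead of the stiffness of continuous cellulose.

She needs woven stainless steel with openings of roughly 1 mm, which admit cellulose yet release it with little loss. Mesh near 0.2 mm provides no anchorage, and 2 mm mesh sacrifices more of the specimen on removal. She should fasten it rigid and level, with ample room above, and add inoculated medium until the meniscus lies at the wires.

Answer 2. Feeding begins once a pellicle has formed in the mesh, which remains in position throughout. The daily volume in millilitres is one tenth of the area in square centimetres, so each vessel receives 12 mL from above. Thickness should increase by a little less than 1 mm per day. Allowing for trimming, she could budget 40 feeds, or 480 mL per vessel, beyond the starting fill. With initial growth and washing, a provisional booking about eight weeks ahead is reasonable. Daily thickness measurements will let her refine that date.

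Answer 3. She must confirm that each slab is cohesive. During growth, liquid gaps call for an attachment check, followed by a smaller feed if pooling continues. At harvest, she should peel, wash and make a vertical cut. Laminations that stay joined are expected, while sliding sheets disqualify the slab. A vessel fed identically without mesh would reveal what anchoring adds.

Because the aperture and feed are only working values from one strain, she should try settings on both sides if hers differs, assessing hold, separation and material left behind. Her report should also state the growth method, since the product may differ from ordinary static cellulose.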